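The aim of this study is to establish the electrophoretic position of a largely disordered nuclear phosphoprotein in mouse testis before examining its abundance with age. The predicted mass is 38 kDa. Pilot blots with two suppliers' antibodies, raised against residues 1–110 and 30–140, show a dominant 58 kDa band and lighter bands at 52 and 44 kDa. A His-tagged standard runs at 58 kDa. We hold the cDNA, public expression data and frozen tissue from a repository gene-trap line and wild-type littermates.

The primary analysis will test the 58, 52 and 44 kDa bands individually for loss on depletion. We will first measure full-length transcript in the gene-trap tissue, since such alleles can leak. Equal loads of mutant and littermate lysate will then be probed with every antibody, and each band normalized to total protein. We are seeking the band that falls with all antibodies. If the trap barely lowers the transcript, unchanged bands will be uninformative, and we will use verified knockdown in an expressing mouse cell line.

The dominant band receives no priority. The two immunogens share residues 30–110, so both antibodies could detect one abundant unrelated protein. The His tag could also slow the standard enough to match it, leaving the real protein in a lighter band beneath.

Four measures will support the primary analysis.

1. We will add a C-terminal antibody as independent evidence, accepting that it may have extra bands of its own.

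2. Untagged, tagged and empty-vector transfections will share a gel and be probed for the protein itself. The untagged product will be the reference. Tissue bands above a longer, comparably modified tagged product will be flagged as doubtful.

3. Expression data will determine the age sampled, to bring the target within reach of weak antibodies.

4. If we lack a clean knockout, we will include a species divergent within one immunogen, after phosphate-affinity enrichment. A genuine candidate should be undetected by that antibody but detected by one against a conserved region.

Assignment requires loss on depletion, recognition at both termini and agreement with the untagged reference. Bands persisting despite effective depletion will be reported as probably nonspecific. Any doublet will be purified and its members examined separately by mass spectrometry for phosphorylation. Evidence on how widely such tag shifts occur is thin, so we will measure ours directly. If the controls are inconclusive, we will publish apparent sizes and leave identities open.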